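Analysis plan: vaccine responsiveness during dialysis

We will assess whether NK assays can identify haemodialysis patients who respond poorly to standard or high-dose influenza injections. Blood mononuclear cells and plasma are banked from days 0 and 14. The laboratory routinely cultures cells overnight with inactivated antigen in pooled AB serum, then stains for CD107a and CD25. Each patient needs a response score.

A quick score could mislabel responders as failures: pooled IgG already drives both markers, so vaccination barely moves them. CD25 needs IgG and type I interferon, without detectable IL-2 dependence.

We will score cellular change as day-14 minus day-0 background-subtracted IFN-γ, in intact and protein G-depleted portions of one serum lot, stratified by cytomegalovirus status.

Antibody scores will compare CD107a on each patient's day-0 cells in their earlier and later plasma, separately by vaccine. Later plasma can raise it, but laboratories disagree, so a pilot will check direction and applicability here.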